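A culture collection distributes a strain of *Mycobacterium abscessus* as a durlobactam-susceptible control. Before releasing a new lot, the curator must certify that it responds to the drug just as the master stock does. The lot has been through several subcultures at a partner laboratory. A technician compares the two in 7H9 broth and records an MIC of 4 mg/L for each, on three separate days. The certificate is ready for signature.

**1. Do these readings show that the lot is unchanged?**

They do not. A variant that has lost PonA1 can match its parent in broth despite a durlobactam MIC more than sixteen times higher on agar. Such a lot could pass this check on any number of days. The reason for the difference is unknown.

**2. What should the curator require?**

She should require agar dilution of the lot, master stock and an independent susceptible reference together. The technician prepares 7H10 wells with no drug and with twofold steps from 1 through 128 mg/L, adds 15 µL of culture at OD600 0.05, and incubates for five days at a validated temperature, such as 37 °C. The MIC is the lowest level that stops visible growth.

**3. How should she decide?**

She divides the lot's agar MIC by the master's. A difference of one dilution is ordinary variation. An independently confirmed increase of fourfold or more means rejecting the lot and checking its identity and *ponA1* sequence. An intact gene would not rescue it, because other mechanisms exist.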